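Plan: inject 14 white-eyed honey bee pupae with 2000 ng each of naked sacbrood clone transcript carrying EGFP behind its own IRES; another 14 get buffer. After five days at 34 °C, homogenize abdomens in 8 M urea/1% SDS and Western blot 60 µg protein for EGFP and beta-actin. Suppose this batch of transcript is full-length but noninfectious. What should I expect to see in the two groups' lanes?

The main thing to weigh is whether the input RNA could make visible EGFP without replicating, since an IRES allows direct translation. Reporter RNAs do this in cultured cells, but that relies on transfection or electroporation to get them into the cytoplasm. Yours is a long, naked transcript entering haemolymph that contains nucleases, and most of what cells take up will be degraded in endosomes. Infectious transcripts overcome this because a few successful molecules multiply.

As a rough estimate, 2000 ng of a 10 kb RNA is 4 × 10^11 copies. If one in ten thousand reached the cytoplasm intact and each yielded 10 to 100 proteins, you would get about 20 to 200 pg of EGFP per pupa. A 60 µg lane holds around one percent of an abdomen's protein, so it would contain a couple of picograms at most, below what an ordinary Western detects. EGFP is stable enough to last five days, but delivery or translation would have to be considerably better to give a clear band.

Pupal abdomens are also richer in storage proteins and proteases than cultured cells, which could weaken the actin signal. However, urea and SDS should largely stop proteolysis, and 60 µg is ample for actin.

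Expect the two groups to look alike, with a beta-actin band near 42 kDa in every lane and no EGFP band near 27 kDa in either group. Any faint bands shared with the buffer lanes are antibody background.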